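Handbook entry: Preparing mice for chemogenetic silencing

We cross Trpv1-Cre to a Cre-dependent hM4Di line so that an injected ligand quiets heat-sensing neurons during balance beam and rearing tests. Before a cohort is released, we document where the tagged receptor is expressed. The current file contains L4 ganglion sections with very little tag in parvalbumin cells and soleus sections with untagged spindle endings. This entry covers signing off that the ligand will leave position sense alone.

Proprioceptors differ molecularly by muscle target. Some supplying the back express Trpv1 before birth, so Cre switches their hM4Di on permanently. Leg samples miss them.

1. Score the tag in parvalbumin/Runx3 neurons at T6-T9 separately, because back proprioceptors are common there and scarce at L4.
2. Examine erector spinae spindles and tendon organs, because these neurons end there.
3. Look for tagged VGLUT1 boutons on median motor column neurons, their spinal targets. The limb-supplying lateral column provides a comparison.

If these sites are tagged, balance changes could reflect silenced trunk feedback.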